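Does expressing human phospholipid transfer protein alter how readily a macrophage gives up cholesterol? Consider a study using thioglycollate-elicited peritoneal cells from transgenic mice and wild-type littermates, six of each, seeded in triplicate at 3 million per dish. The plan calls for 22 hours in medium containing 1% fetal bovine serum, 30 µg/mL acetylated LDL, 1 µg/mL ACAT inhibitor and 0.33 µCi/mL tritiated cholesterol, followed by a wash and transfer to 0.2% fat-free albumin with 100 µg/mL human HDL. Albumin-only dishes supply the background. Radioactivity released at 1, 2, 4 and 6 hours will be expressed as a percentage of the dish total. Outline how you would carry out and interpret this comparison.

I'll follow the tritiated cholesterol. It begins in the loading medium, associates with serum lipoproteins and acetylated LDL, and enters cells by uptake and exchange. Whatever stays outside leaves with the wash. Inside, it would normally be partly esterified and stored, but the ACAT inhibitor keeps it free, and 22 hours allows it to spread through the membranes. Macrophages convert little of it to other products over this period.

What if one genotype takes up more? Each dish is divided by its own total, so twice the label gives twice the released counts and the same percentage. Loading would matter only if cholesterol mass differed enough to change transporter expression or saturate export. With identical medium and esterification blocked, I have no reason to expect that, and total counts and cholesterol per milligram of protein would reveal it.

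Next, the label can reach the medium by transfer to HDL or aboard dying cells. Free cholesterol loading can be toxic, but this load is moderate, spinning removes detached cells, and the albumin dishes measure leakage. Toxicity would have to be substantial and unequal to mislead me, which should be visible in those controls.

I'd therefore run it as planned, washing away nonadherent cells before loading and processing the genotypes together. At each time I'd spin and count a medium aliquot, and at six hours I'd extract and count the cells. The dish total is cell counts plus remaining medium plus all withdrawn aliquots. I'd calculate cumulative percentage release, subtract each mouse's albumin background, average the triplicates and compare time courses with six mice per genotype. A higher transgenic curve means readier efflux to HDL, a lower one means impaired efflux, and overlapping curves with a narrow confidence interval mean no appreciable effect on efflux to this acceptor.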